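Is a thawed sample still the sample you froze? Spores of a parasite of nematode worms can leave the freezer able to infect their usual host, yet unable to infect a barely susceptible species. Storage probably weakens them, and the parasite's host range then looks too narrow.

The protein EF-Tu can be labelled with two dyes that report its shape. After thawing, even from glycerol, it sometimes gives a false signal resembling its compact form, for unknown reasons. In both cases, stored material looks usable but answers differently.

**Exercise**

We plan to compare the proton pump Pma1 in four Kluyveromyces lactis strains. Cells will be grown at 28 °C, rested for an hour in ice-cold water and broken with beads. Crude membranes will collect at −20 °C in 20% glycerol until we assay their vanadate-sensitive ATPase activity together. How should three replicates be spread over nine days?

**Solution**

The schedule assumes that stored material can replace fresh, although cold storage can remove a delicate function while sparing the bulk. Our membranes correspond to the spores, with the weakest activity most at risk. As with EF-Tu, an impostor signal may mislead us, though this one is present from the start and must be subtracted. The strains could look alike because none retains measurable pumping.

In baker's yeast, an hour without glucose removes about 80% of Pma1 activity, and frozen storage removes about half, despite glycerol. Together they can leave only oligomycin-sensitive background, which vanadate also inhibits. Suspect the same in K. lactis.

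Drop the water rest. On each of three days, prepare and assay all four strains. Run uninhibited, 400 µM vanadate and 40 µM oligomycin wells, and subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. Allow storage only if fresh and thawed portions of one preparation agree after that correction.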